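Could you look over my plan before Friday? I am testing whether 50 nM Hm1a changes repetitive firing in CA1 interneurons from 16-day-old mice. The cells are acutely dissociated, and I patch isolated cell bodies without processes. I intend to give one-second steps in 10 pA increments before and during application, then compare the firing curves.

Keep your plan. In slices, steps can miss an activator, probably by bypassing dendritic amplification, so there I would use a fixed synaptic stimulus that initially fires the cell half the time. Your isolated cell bodies have no dendrites or synaptic input to bypass, and steps directly answer your question about repetitive firing.

Start each series from the same membrane potential, deliver identical currents before and during Hm1a, and compare the paired changes in spike count with time-matched vehicle recordings. Report the outcome as applying to somatic firing.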